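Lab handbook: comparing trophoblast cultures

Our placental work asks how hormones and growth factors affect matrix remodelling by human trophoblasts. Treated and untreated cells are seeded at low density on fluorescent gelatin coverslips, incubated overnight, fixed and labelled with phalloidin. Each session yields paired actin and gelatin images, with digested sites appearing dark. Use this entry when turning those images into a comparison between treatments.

1. Make a filled actin mask and, working blind, sort spots into those within it and those beyond it. Protease secreted on vesicles can act remotely and may respond much more strongly to treatment. Under-cell scoring loses that response, and a combined score dampens it.
2. Report the percentage of cells with underlying spots, and underlying spots per degrading cell. These distinguish how many cells digest from how actively they do so.
3. Divide the remaining spots by field area minus mask area, because the exposed surface varies. Match density and timing across at least three independent experiments, as this ratio ignores how many cells are secreting.
4. Include an unseeded coverslip to estimate false spots. Gaps between cells may hold real digestion.
5. Track living cells on the same gelatin, since migration leaves footprints and speed depends on the coating. If the culture with more remote spots is no faster, extra travel is unlikely to be responsible.
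6. Confirm secretion through conditioned medium, vesicle markers and protease depletion, because fixed images cannot establish it.

Evidence for this pattern comes from few cell lines, so check whether remote spots exceed your blank. If they do not, under-cell scores are enough.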